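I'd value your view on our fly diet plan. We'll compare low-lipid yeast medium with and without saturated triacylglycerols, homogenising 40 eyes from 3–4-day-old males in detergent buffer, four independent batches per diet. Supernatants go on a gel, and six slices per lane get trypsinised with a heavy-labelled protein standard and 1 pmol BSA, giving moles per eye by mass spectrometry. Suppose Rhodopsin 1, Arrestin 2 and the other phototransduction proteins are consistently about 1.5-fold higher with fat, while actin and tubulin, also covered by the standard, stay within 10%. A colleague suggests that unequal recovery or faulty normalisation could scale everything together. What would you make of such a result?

I'd take it as a real increase of about 50% in phototransduction proteins per eye on the fat-supplemented diet.

Your colleague's suggestion is a sensible one whenever many proteins move by the same factor, so let me follow it through. If you lost more homogenate from the low-lipid samples, miscounted eyes or added the wrong amount of standard, the error would scale actin and tubulin too. They come from the same extracts and are measured against the same standard, yet they stay within 10%. Even if I assign that whole 10% to recovery, 1.5 divided by 1.1 leaves a rise of nearly 1.4-fold.

Could the loss be selective instead? It would have to affect an integral membrane protein like Rhodopsin 1 and a soluble, reversibly bound one like Arrestin 2 equally, despite the detergent. A bad gel slice wouldn't do it either, since these proteins span several sizes, and the error would need to follow diet across four independent batches. I don't find that plausible.

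A shared increase also makes biological sense. These proteins work together in the rhabdomere, so building or maintaining more of that membrane could raise them in step, although the abundances alone don't establish that mechanism. I'd report moles per eye and fold changes with intervals across the four batches, and plot actin and tubulin alongside to show that the response is selective.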